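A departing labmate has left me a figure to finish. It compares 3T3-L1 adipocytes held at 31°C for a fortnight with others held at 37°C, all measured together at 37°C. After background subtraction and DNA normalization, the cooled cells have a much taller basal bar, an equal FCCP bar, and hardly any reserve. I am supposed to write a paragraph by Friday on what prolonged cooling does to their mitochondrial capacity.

A 37°C assay can erase the lead in maximal respiration that cool-adapted adipocytes show at 31°C, while leaving their basal lead intact. I can therefore report the basal rise, but these bars establish neither unchanged capacity nor lost reserve. My paragraph will say that the maxima matched at 37°C, where a gain can be hidden.

Next I will assay fresh cultures of both groups together at each temperature and compare corrected maxima within each. The effect rests on one laboratory's work, so I need to see whether our line shows it.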